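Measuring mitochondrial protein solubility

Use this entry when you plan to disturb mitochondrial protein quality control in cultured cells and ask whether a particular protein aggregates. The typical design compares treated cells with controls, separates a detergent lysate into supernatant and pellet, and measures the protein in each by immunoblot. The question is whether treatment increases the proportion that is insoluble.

A pellet band comes from whatever still sediments after lysis, so it reflects the preparation as well as the protein. In human cells depleted of LONP1, the membrane protein COX2 pellets after mild extraction, and sonication reduces that signal. The matrix proteins CLPX and TID1 remain insoluble either way. The effect is unproven for other perturbations, but begin with sonication there too, checking it as in step 7.

1. Extract treated and control cells on ice in parallel, so that their handling matches. Use 1.5% dodecyl maltoside for 30 minutes, or 0.5% Triton X-100 with 300 mM NaCl and 50 mM Tris, pH 7.5, for 15 minutes.
2. Hold back some of each extract to show what pellets without further treatment.
3. Sonicate the remainder in its detergent with eight 5-second pulses on ice. This step matters most, because it separates strongly insoluble protein from protein that can be dispersed.
4. Spin everything at 4°C to separate the fractions, and retain the supernatants. Dodecyl maltoside samples need 20,000 × g for 20 minutes, and Triton samples need 14,000 rpm for 15 minutes.
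5. Give the pellets two PBS washes to remove carryover. Dissolve them for an hour in 8 M urea with 1% SDS, restoring the original lysate volume so that the fractions are comparable.
6. Blot equal volumes and compute pellet/(pellet + supernatant). State total abundance separately, because it can change too, as when COX2 falls after LONP1 loss.
7. Confirm that a known aggregating protein, such as CLPX from LONP1-depleted cells, stays in the sonicated pellet. If it does not, try lower power first. If only your target is released, examine the supernatant by native gel or ultracentrifugation before calling it unaggregated, since small fragments could escape the spin.

Reserve "strongly insoluble" for an excess over control that outlasts sonication. Report released protein as detergent-insoluble but sonication-sensitive.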